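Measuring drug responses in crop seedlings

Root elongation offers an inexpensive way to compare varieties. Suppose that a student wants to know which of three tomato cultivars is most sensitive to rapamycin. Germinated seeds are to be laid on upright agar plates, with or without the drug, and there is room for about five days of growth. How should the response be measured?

Mark the tips daily, and divide each day's growth on drug by the same cultivar's growth on solvent that day. In wild-type Arabidopsis on Phytagel, inhibition by 10 µM rapamycin vanishes after a day or two, so final lengths conceal it. In tomato, this is a risk to check. If the ratios stay level, or fall and remain low, use total growth. If they dip and rebound towards 1, report the time course, confirm that the dip is large and repeatable enough to separate cultivars, and then try comparing them within one shared early window.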